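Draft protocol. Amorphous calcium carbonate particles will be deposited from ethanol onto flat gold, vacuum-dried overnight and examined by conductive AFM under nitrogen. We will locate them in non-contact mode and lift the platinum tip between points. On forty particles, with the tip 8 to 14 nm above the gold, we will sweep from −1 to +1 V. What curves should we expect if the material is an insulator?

Comments. Dragging particles out of place is the usual concern, but non-contact imaging and lifting the tip take care of that.

More troublesome is that the two electrodes will sit very close together. A meter counts everything that passes between its terminals, so any current that bypasses the specimen is credited to it. Here the terminals are tip and gold. Although tunnelling dies out within a nanometre or two, leakage of uncertain origin can persist to about 20 nm. An insulator could therefore give sloping curves at all your heights and be reported as a conductor. It could also give flat ones, since labs differ and some find far lower limits. Check yours as follows.

1. Prepare insulating vaterite and conducting gold particles spanning your heights, with the same substrate, drying, tip type and settings.
2. For every sweep, plot the slope near zero bias against the tip's contact height above the substrate.
3. Find the height above which vaterite falls to the noise while gold stays high.
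4. Attribute slopes to your particles only above that height. Report current below it as indistinguishable from tip–substrate leakage.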